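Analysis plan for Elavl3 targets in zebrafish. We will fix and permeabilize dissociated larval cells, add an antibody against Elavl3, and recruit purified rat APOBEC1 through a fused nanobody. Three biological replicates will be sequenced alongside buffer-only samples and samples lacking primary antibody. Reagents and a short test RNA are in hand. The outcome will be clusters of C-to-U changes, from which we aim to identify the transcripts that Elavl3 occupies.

Samples will qualify for analysis only if editing ran overnight at 37 °C in about 20 mM final NaCl. We will total the salt by summing stock concentration × added volume / reaction volume over all components. A conventional saline incubation would confuse absent activity with absent binding, because Sanger-detectable editing is expected to vanish at 75 mM NaCl, as it does at 25 °C.

That inhibition is reversible, so binding and washing will take place in PBS on ice, with the fusion titrated around 1 µg/mL. Two cold rinses in editing buffer (20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor, 20 mM NaCl) will precede warming.

Published experience is mixed and the threshold is uncertain. We will therefore first test our preparation on the short RNA at 20, 50, 75 and 150 mM NaCl, regarding T/(C+T) near 25% as success.

We will retain clusters shared by all three replicates, subtract buffer-only clusters, and require enrichment of known Elavl3 motifs relative to samples lacking primary antibody.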